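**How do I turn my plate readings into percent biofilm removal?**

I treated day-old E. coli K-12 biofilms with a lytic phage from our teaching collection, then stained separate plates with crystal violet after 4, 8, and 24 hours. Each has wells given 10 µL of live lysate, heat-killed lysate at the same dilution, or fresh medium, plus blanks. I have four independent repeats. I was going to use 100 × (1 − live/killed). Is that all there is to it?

**Best answer**

Put your fresh-medium wells in the denominator. Heat-killed lysate can boost biofilm by itself, and your formula would count that extra growth as removal. Purely as arithmetic, if it raised staining by a quarter, a live lysate that did nothing would score 20% removal. Even a modest increase caused by live phage would look like a loss.

For each repeat and time point, subtract the blank and average each group. Then work out these two quantities:

- The live effect is 100 × (live − medium) / medium.
- The killed effect is 100 × (killed − medium) / medium.

Negative numbers indicate removal. Plot both as treatments, showing the spread across repeats. Keep the times separate, because mature biofilm may take a full day to decline much.

Not every lab sees a boost, so look at killed/medium in your own data. Only when it is near one will your formula give about the same answer. You can still compare live with killed to ask whether heating matters, but that does not cleanly isolate infection.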